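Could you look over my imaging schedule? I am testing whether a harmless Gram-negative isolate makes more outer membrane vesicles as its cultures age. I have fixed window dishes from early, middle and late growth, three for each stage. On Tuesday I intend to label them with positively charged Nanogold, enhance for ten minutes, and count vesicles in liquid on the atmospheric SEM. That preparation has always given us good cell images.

Move imaging to Wednesday so you can counterstain the membranes. Gold that displays cells well can leave free vesicles too dim to count, flattening your time course.

On Tuesday, follow enhancement with the modified NCMIR sequence in the hood: osmium tetroxide plus ferricyanide, then thiocarbohydrazide, then more osmium, then uranyl acetate overnight in the cold. Add lead citrate next morning, and wash after every reagent. This concentrates metal in the vesicle lipid. How many vesicles escape detection remains unmeasured, so run purified ones alongside before calling any stage a poor producer.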